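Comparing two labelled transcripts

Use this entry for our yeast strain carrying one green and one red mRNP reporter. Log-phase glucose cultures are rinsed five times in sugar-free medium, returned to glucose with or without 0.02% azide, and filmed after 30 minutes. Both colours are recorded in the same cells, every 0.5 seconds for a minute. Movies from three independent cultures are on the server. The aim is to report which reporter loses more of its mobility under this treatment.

Azide comparisons become unreliable when one sample is dosed in its growth medium and another after a sugar-free wash. Direct dosing can roughly double the slowing, possibly through greater acidification of the cytosol. In this experiment, the two reporters share the same cells and therefore the same handling and cytosolic pH. Delivery cannot differ between them, so carry out the ordinary paired analysis.

1. Detect and link spots in each channel. Keep each channel's settings constant between treated and control movies, so that processing does not create an apparent response.
2. Inspect a selection of tracks against the movies. Links between different particles introduce false jumps and inflate mobility.
3. Calculate the ensemble mean square displacement for each colour, condition and culture. Keeping cultures separate preserves the biological variation needed for error estimates.
4. Fit a line over the first ten lags, from 0.5 to 5 seconds, and take its slope as the effective diffusion coefficient K. Longer lags contain fewer displacements and are noisier.
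5. Calculate slowing as 1 − K(azide)/K(control) for each reporter. Using its own control allows for the two particles having different starting mobilities.
6. Subtract red slowing from green slowing within each culture. Pairing reduces the influence of day-to-day variation shared by both channels.
7. Plot the three differences and report their mean with a confidence interval. Count cultures as replicates, because tracks from one culture are not independent experiments. A positive difference means that the green reporter slowed more, although an interval spanning zero leaves the order unresolved.
8. Describe the rinses, dose, medium pH and timing in the methods, so that others can reproduce the treatment. Word the conclusion as a difference in response to this azide treatment, since that is what was measured.

No additional delivery arm or correction factor is needed for this question.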